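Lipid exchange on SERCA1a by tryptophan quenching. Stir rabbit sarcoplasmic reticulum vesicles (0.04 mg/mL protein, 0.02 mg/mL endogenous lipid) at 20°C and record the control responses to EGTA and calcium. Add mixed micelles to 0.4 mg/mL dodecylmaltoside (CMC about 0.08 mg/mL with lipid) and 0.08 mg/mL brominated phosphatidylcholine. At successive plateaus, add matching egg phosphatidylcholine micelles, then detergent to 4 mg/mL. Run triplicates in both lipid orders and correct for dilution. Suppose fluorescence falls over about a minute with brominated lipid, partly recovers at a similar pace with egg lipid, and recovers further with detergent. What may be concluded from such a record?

I know brominated lipid quenching as a method for bilayers, where it relies on tryptophans near the lipid chains, a stable protein and lipid that can readily reach it. SERCA1a has suitably placed tryptophans, but I need to check the rest in detergent.

First I wonder whether the vesicles really dissolve. Subtracting the monomer leaves about 0.32 mg/mL detergent for 0.10 mg/mL total lipid, roughly five or six molecules per lipid, which should suffice. The first fall could include some solubilization time, but the egg lipid recovery happens in an already solubilized sample at a similar pace, so dissolution is unlikely to explain the minute.

Could the pump be deteriorating? It is fragile in detergent without calcium, but calcium follows EGTA here, and the calcium-bound form should last well beyond these few minutes. Denaturation also would not reverse on adding egg lipid. The opposite lipid order shows how much fluorescence changes without any quencher.

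Then I ask what sets the pace. In a bilayer, lipids arrive by fast lateral diffusion. Here they must pass between separate micelles, and phospholipids are barely soluble in water. That transfer could easily take most of the minute, which limits what I can call the rate without undermining the evidence for exchange.

I would conclude that phospholipid still contacts the solubilized pump and exchanges reversibly with lipid in mixed micelles, equilibrating in about a minute under these conditions. Egg lipid gives partial recovery because it dilutes and competes with the brominated lipid, which remains present. Excess detergent gives further recovery by diluting lipid away from the protein's surface, though that does not prove complete delipidation. The minute describes overall transfer between micelles and the protein's belt, so I would not report it as a lipid's residence time on the protein or as evidence of tight binding.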